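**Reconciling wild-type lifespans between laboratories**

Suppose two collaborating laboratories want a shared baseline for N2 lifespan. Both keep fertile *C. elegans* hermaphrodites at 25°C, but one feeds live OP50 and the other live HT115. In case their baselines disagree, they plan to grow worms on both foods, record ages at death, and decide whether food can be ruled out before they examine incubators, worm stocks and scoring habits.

**What to expect.** Food alone can produce a sizeable mismatch. In these worms at this temperature, mean lifespan is roughly 15% longer on HT115 than on OP50. The foods differ chiefly in mortality during the first ten days of adulthood, with the survival curves converging later.

**How the cause gets overlooked.** A routine logrank test can come out nonsignificant because later deaths wash out the early contrast. Crossing food off the list on that basis can send both laboratories looking for an equipment fault that does not exist. The generalized Wilcoxon test emphasizes early deaths and can show the difference clearly in the same records.

**What to do.**

1. Agree in writing, before starting, that generalized Wilcoxon will be the primary test at both sites.
2. Run both foods in parallel in each laboratory. With only one food per site, no test can separate diet from location.
3. Share one worm stock, one definition of adult age, a daily scoring schedule and the same censoring rules.
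4. Compare the foods within each site. Report logrank alongside Wilcoxon, which is weaker at finding late differences.
5. Tabulate Kaplan-Meier mean lifespans and ages at 75% mortality. Calculate an approximate 95% confidence interval as the difference in means ± 1.96 times the square root of the sum of their squared standard errors.
6. Set that interval against any mismatch between the baselines to see how much food could explain. Then compare the sites on matching food, and investigate any gap that remains.

**If the curves have already been inspected.** A Wilcoxon test chosen at that point needs confirmation in a new cohort. Ruling food out requires repeated comparisons and an interval that excludes any difference important to the collaboration.

**Resolution.** Keep a separate baseline for each food, and adopt a single food for all experiments that will be compared across sites.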